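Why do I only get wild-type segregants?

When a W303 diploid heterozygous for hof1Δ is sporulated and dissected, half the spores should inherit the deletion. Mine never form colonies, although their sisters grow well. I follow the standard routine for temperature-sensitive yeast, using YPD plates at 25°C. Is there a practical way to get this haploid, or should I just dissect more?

Dissect onto nonselective synthetic glucose plates with complete supplements, still at 25°C. Whether a temperature is permissive depends on the medium: these spores die on YPD at 25°C, but the majority grow on synthetic agar. Richer food isn't always kinder to a sick strain, so more YPD dissections won't help.

Allow up to about a week for small colonies, and check that mutants roughly equal wild types in number. Then stay with synthetic medium at 25°C for scoring, streaking, crossing and growing stocks, because YPD hurts the growing cells as well.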